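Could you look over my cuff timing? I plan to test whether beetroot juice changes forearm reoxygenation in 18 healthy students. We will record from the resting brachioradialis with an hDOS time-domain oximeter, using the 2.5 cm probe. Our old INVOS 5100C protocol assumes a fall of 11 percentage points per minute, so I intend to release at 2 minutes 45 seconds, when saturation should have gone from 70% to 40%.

Replace the INVOS rate with an hDOS rate before you set any timer. Forearm saturation falls roughly half as fast, or slower, on hDOS, and it recovers more slowly too. With your probe and about 4 mm of fat, plan on an initial loss of 4 points per minute and a recovery of 1 point per second. You would be releasing near 60%, far short of your target.

I would inflate to 50 mmHg above systolic pressure for a fixed 3 minutes at every visit. Rehearse this in a few students, confirm that the finger pulse vanishes, and record the first-minute slope, minimum and recovery rate. Where the planning figures lie outside the scatter between your volunteers, use your own.

Is this sure to work? No. Matching values give you realistic expectations, but fixed timing has not been shown to beat a saturation target, and it may make recovery rates more variable. If reaching 40% is essential, pilot that target on hDOS. Otherwise, drop it and go with the 3 minutes.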